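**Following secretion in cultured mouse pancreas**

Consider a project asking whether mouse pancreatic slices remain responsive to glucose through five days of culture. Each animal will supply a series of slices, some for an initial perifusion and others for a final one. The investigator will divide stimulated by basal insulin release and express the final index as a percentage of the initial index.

The timing of the initial run needs attention. Human slices, cut on site at 120 µm, have a lower index on cutting day than after 24 hours in culture. An immediate baseline therefore exaggerates their later preservation.

Is a day's rest certain to help mouse slices? No. The benefit is established in human tissue, and for mice it is simply the first thing to try.

Divide consecutive slices from each of several animals between immediate perifusion and perifusion after 24 hours. Use replicate chambers and identical washout. Record the index, absolute basal and stimulated insulin, and secretion relative to insulin content. This reveals whether resting matters, without identifying a mechanism.

Close agreement in both the index and content-normalized secretion justifies immediate testing. Widely scattered values justify no conclusion, and weaker responses after resting call for a review of culture conditions. If resting increases the index or the response above basal, adopt the rested baseline and compare each animal's cultures with its own value.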